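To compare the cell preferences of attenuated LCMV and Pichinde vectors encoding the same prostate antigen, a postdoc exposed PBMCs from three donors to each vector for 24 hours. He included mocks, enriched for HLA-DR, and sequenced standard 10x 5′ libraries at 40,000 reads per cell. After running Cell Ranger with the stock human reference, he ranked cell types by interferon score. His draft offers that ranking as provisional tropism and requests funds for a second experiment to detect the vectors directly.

The direct measurement is probably already in his FASTQ files. Although neither virus polyadenylates its RNA, the kit's oligo-dT captures both well, typically marking around a third of monocytes a day after exposure at a multiplicity of one. The stock reference simply gave those reads nowhere to align. Interferon scores are a poor substitute because bystanders also respond.

He should rebuild the reference with each vector's NP, GP, L, Z and transgene coding sequences annotated as genes, entering the shared antigen only once, and rerun all samples. Any detected vector gene makes a cell positive. The ranking should then use positive cells divided by all cells, per donor and type, with depth-normalized NP among positives shown separately.

Mocks should be blank, and monocytes and dendritic cells should dominate. Appreciable counts in exposed lymphocytes or empty droplets would call for a higher threshold. He can then compare interferon scores among positive, exposed negative and mock cells of each type, noting that detection is imperfect and does not establish productive infection. The funding request can wait.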